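How would you know if your standards were deleting your discoveries? Electrophysiologists often require a current to reach a certain size and reverse at a predicted voltage. Some small immune cells from tumours carry real proton currents that are too faint, and too distorted by leak, to comply. Those standards would probably exclude many valid recordings. Any checklist modelled on familiar examples risks leaving only familiar examples in the results.

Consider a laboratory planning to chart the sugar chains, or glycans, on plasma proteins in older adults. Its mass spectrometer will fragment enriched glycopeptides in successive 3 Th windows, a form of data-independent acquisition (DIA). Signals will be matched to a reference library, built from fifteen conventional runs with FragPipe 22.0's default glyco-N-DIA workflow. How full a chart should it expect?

A reference library has entry criteria too, and whatever fails them becomes invisible in every later sample. Where the electrophysiologist asks for a large current, this software asks for an identifier in UniMod, a catalogue of protein modifications. Uncatalogued glycans are recognised and then left out. Close to half the identifications can disappear, making plasma look simpler than it is.

The comparison has a limit: a stronger current might pass, but no amount of signal earns a glycan an identifier. Extra runs and longer search lists therefore cannot complete the library. The deepest route, on evidence that is still thin, is to search the DIA spectra directly with Byonic, which calculates each intact molecule's mass and charge from survey scans. DIA-Umpire finds around a quarter as much, and feeding MSFragger the files as conventional runs finds scarcely anything. The laboratory should allow two candidate molecules per scan, filter to a 1% false discovery rate, and inspect important glycans individually, because that rate covers only the peptides.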